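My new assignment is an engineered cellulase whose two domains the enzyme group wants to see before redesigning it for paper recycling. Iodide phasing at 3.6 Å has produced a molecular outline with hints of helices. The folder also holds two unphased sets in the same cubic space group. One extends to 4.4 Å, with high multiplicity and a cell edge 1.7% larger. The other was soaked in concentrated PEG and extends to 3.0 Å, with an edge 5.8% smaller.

What I need first is a second view of the same molecular shape. The PEG soak may have folded the domains towards each other, and with this crude map I could not define separate operators for them. Averaging with one operator would blur both. That makes the 4.4 Å crystal my first partner, provided its I/σ and Rpim are acceptable. I can estimate Rpim as Rmerge/√(multiplicity − 1).

My mask will surround helices placed in the density-modified iodide map. Once the indexing agrees, DMMULTI gets the partner's amplitudes and sigmas and refines an operator that starts near identity. I am hoping for recognisable folds at this stage.

Those folds are my route into the 3.0 Å data. Each domain's averaged density becomes its own molecular-replacement probe, free to find its new position. If the hits adjoin and their combined phases reveal both domains, I can build and monitor Rfree.

Cell change is only a warning, with no established threshold. The final placements will tell me whether this enzyme bent.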